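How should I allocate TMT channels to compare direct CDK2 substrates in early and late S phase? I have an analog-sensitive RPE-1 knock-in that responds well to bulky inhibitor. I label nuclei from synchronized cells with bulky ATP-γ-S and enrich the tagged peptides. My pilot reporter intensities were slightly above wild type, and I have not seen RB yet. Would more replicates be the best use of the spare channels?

First express additional tagged CDK2-AS in your knock-in, confirm the increase by immunoblot, and check that it pulls down cyclins E and A. A line that is easily inhibited can still label too faintly for mapping, and extra channels cannot supply missing label. The benefit is not established for every kinase, so compare both lines and your negative controls on a thiophosphate ester blot. Multiplex once specific labeling clearly rises, and look for RB again. Because excess enzyme can label unnatural targets, check your hits by inhibiting CDK2 at its normal abundance.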